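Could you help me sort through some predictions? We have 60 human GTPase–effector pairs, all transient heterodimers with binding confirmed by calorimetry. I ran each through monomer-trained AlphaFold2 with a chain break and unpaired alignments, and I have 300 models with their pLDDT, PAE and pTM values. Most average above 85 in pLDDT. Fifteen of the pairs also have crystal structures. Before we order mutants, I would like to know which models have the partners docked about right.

Base the decision on interface energy after constrained relaxation. Your high average pLDDT mostly reflects well-folded chains, which wrong models have too. Interface pLDDT and pTM are more useful, but both are weaker than energy at telling roughly correct poses from wrong ones. The likely reason is that misdocked chains from this protocol often barely touch, so they gain little interaction energy.

1. Relax all 300 models with Rosetta FastRelax, so that clashes do not dominate the score. Constrain backbone and side chains to their starting coordinates and turn constraint ramping off. Include input side chains and extra rotamers (-ex1, -ex2), and allow hydrogen optimisation and His/Asn/Gln flips.
2. Run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. Provisionally accept about −16 Rosetta units or lower. IRAD, with a cutoff near −128, is an alternative.
3. Average pLDDT over residues within 4 Å of the other chain, assigning zero if there are no contacts. A value above about 84, or pTM above 0.8, adds support. Order mutants first for models that pass on both energy and confidence, but keep those with good energy and middling confidence.
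4. Test this on your solved pairs, because results are mixed between labs and energies depend on interface size and relaxation protocol. Label models of medium or high CAPRI accuracy as correct, and compare how well energy and confidence separate them from incorrect ones. Choose cutoffs that maximise sensitivity plus specificity, and bootstrap by complex to see how uncertain they are.
5. Remove models without contacts and confirm that energy still beats interface area. Otherwise it may be telling you only how much the chains touch.

This gives you a pool of probably correct poses. It is not established that energy best orders the five models of one pair, or that it can show whether an untested pair binds.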